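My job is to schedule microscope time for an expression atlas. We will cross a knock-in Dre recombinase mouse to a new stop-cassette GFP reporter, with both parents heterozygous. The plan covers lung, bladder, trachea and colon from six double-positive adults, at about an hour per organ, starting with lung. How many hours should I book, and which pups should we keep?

Twenty-four hours is the obvious sum, but it takes for granted that something labeled "stopped" produces nothing. Measures that shut an activity down can leave enough to detect. I think of irradiated soil, where a few resistant bacteria can survive, regrow and be counted as the strain under study.

Here Dre is what we add, and green cells are what we count. Any that arise without Dre would enter the atlas as expression, and if we discard the other genotypes at weaning, finding out will cost another round of breeding.

I don't know that this reporter has background. I do know that Ai65F can make tdTomato without Flp in tracheal, bladder and gut vessels while sparing lung, though that is unexplained and thinly documented. So a clean lung in our first session would clear nothing else.

I'll keep, say, four reporter-only littermates and image all four organs from each, with the same staining and exposure. That makes forty hours. I'll compare genotypes cell type by cell type, and withhold any shared labeling from the atlas.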